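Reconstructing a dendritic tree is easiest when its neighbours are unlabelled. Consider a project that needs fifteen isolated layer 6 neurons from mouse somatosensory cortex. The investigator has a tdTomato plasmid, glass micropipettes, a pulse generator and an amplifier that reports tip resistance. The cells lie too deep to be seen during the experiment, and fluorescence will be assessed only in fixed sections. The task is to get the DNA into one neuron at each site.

Begin by filling the pipette with plasmid in potassium gluconate internal solution. This contains 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Although the tip stays outside the cell, saline or artificial cerebrospinal fluid may label nothing while giving normal contacts. Advance only until resistance rises 8–10%, and test silent cells with 2–5 ms pulses of 10–200 nA, electroporating those that fire. Support for this solution comes from a single laboratory, so verify expression in the first few brains.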